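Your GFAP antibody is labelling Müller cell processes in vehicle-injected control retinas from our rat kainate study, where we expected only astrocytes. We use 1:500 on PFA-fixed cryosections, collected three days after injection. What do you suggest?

The labelling is most likely real. Müller cells upregulate GFAP after an intravitreal injection alone, and day three is well within that response. The quickest check is to stain an untreated rat's retina alongside your vehicle and kainate sections, with a no-primary control and identical imaging settings.

1. If the untreated retina shows only astrocytes, the injection is responsible, particularly if labelling peaks near the entry site. Use a 33 gauge needle, deliver about 2 µL slowly, avoid the lens and analyse matched regions away from the wound.
2. If vehicle eyes are labelled throughout, also suspect the solution or a pressure spike. Use fresh, endotoxin-free, isotonic vehicle at neutral pH, in a syringe never used for kainate. Fellow eyes of kainate-treated rats can react mildly too, so consider separate control animals.
3. If untreated retinas also show radial labelling, you may be detecting baseline expression, which is common at the far periphery and in aged or light-stressed albino rats. Compare central regions and titrate to 1:1,000 and 1:2,000.
4. If the no-primary control is positive, suspect the secondary, although this usually highlights vessels. Switch to one cross-adsorbed against rat IgG.

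Your experiment is probably still usable, since vehicle is the right baseline for kainate. Quantify GFAP-positive area in the inner plexiform layer, which largely excludes astrocytes. If untreated retinas remain strongly labelled, send us the images and lot number.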